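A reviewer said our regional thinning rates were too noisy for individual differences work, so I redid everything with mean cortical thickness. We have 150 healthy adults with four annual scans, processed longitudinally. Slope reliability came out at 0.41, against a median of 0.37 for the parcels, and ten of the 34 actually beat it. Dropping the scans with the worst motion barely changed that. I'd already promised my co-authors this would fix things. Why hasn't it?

Most likely because averaging removes signal along with noise. Slope reliability depends on how much people differ in true thinning relative to measurement error. Averaging tends to shrink both in similar proportions, leaving mean thickness about as reliable as a typical parcel, or slightly better. Some error survives because hydration, head position and scanner state shift many parcels together. Healthy adults also differ little in true thinning over three years. Ten parcels beating 0.41 is unsurprising, and I wouldn't switch to them, as rankings transfer poorly between datasets.

The balance varies, so compare slope variance and error variance, in percentage terms, for the mean and each parcel. If possible, cross-check in other cohorts, using long follow-ups for slope variance and separate-day rescans for error.

Also correlate the residuals from each person's fitted lines across parcels. Substantial positive correlations indicate shared error. Then plot global residuals against scan date and time of day, and adjust for any scanner changes or other systematic effects. Longer follow-up is the main remedy. Assuming linear change and independent errors, a fifth annual scan would take 0.41 to about 0.58, and a sixth to about 0.71.

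For this paper, test predictor by time interactions in a mixed model with random slopes, or use a latent growth model. Latent slope correlations account for measurement error, although they won't restore lost power. Give the reviewer both reliabilities with bootstrap intervals and the smallest association you could detect.

I'd tell your co-authors now that averaging was reasonable to try but gained little, and send the revised analysis plan in the same message.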